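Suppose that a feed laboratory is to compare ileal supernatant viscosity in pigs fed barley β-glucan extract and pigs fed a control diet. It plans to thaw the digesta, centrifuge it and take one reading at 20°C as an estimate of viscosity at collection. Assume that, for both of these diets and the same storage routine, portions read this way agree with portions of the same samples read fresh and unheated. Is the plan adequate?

**Question 1. When can one reading of thawed digesta be misleading?**

It can mislead when stored samples from pigs fed barley extract are interpreted without a fresh reference. After storage at −20°C and two thaws, their ileal supernatant barely exceeds the control. Give both 10 minutes at 80°C and it becomes several times to nearly a hundred times the control. Ordinarily, therefore, both groups are read before and after heating, and both results are reported.

**Question 2. Which fact decides the present case?**

The stored, unheated portions agree with fresh, unheated portions for these very diets and this handling. Fresh, unheated digesta is the most direct sample for physiological viscosity, and matching it is what qualifies a stored reading as a substitute.

**Question 3. Would a much higher value after heating change the decision?**

No. Whatever caused that rise, it would move the result away from the fresh value that the laboratory wants to estimate. The laboratory should proceed with its single unheated reading and cite the agreement with fresh portions in its methods.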